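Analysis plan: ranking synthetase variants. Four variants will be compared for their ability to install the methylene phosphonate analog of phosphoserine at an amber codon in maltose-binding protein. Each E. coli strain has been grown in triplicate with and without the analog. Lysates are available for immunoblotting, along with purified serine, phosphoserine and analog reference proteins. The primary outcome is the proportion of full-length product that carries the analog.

Samples and references will be run briefly on 8% Phos-tag gels, initially for 100–120 minutes at 25 mA. Overlap of serine and phosphoserine will be accepted, since running until they separate can diffuse the analog signal and bias estimates downward. Despite its higher second pKa, the analog can retard protein far more than phosphoserine does. Because support for this is limited, the references will establish its position and the shortest adequate run. Entire resolving gels will be blotted. The outcome will be upper / (upper + lower) intensity, where "upper" is the supplement-dependent band aligned with the analog reference.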